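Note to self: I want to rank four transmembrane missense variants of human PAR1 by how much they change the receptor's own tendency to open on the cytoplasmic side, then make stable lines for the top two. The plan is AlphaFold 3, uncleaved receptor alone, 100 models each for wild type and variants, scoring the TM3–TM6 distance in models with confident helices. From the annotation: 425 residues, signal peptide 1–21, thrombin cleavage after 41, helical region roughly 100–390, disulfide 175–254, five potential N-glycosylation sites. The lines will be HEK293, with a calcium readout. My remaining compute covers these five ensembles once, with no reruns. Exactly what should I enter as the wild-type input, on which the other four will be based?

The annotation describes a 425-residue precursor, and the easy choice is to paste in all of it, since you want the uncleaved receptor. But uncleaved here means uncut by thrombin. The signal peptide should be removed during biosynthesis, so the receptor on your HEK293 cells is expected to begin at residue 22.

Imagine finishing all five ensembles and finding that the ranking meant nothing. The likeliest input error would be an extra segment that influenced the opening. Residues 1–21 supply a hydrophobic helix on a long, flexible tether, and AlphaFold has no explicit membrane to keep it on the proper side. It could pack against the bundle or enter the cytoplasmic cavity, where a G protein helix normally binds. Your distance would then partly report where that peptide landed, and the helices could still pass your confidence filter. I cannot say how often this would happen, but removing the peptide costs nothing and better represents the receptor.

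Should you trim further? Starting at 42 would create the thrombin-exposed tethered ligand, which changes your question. But does the worry about the signal peptide also apply at the other end? The helices finish near 390, leaving about 35 flexible residues tethered beside the cytoplasmic cavity. With no partner supplied, that cavity is empty, and AlphaFold could fill it with the tail and arrange the helices around it. Being native sequence does not prevent this. Neither filtering on helix confidence nor deleting the tail afterward would undo the effect on TM6.

That establishes a risk. How often it happens cannot be worked out from the annotation, and would take a look at full-length models. With no reruns, though, the choice is lopsided. Keeping the tail could compromise every score, while removing it loses little for a question about transmembrane substitutions. Ending at 390 should retain helix 8.

Enter one chain of human PAR1 residues 22–390, which is 369 residues, with the thrombin site intact and no partners, ligands or glycans. Build the four variants on it with identical settings and seeds. Before submitting, verify that each mutation and measurement position is its native number minus 21. I am confident in this input, but much less sure that AlphaFold can rank single substitutions, so the top two remain predictions.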